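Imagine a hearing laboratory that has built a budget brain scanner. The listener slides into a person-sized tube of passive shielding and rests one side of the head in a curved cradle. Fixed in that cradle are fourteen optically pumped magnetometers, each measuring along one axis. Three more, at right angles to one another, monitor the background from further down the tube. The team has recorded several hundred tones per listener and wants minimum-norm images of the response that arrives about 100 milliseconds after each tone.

What catches a specialist's eye is that nothing actively cancels the field in that tube, and the references are far from the cradle. Regressing them out can leave substantial interference, nearly uniform across the fourteen sensors, which can drag the image's peak away from its generator.

Homogeneous field correction removes that uniform part. You might object that, over so small a patch, it removes brain signal too. It does, and you should be prepared to lose about half the sensor amplitude. But if the noise falls further, you have a better measurement. So we include it on probation.

Begin by notching out mains, band-pass filtering to suit the auditory response and removing bad channels, which would otherwise contaminate the rest. Next, regress out the references. Write each of your n sensors' unit orientations as a row of a matrix N, and multiply the recordings by M = I − N pinv(N). That is first order, and it uses three dimensions. Second order would use eight, which you can't spare.

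Now tell the source model what you did, by changing the lead field L to ML. Cut your epochs, estimate covariances and invert at rank n − 3.

Here comes the step that settles matters. Analyse the same channels and trials again, uncorrected. For each version, at sensors and sources, take the absolute difference between the peak-window mean and the prestimulus mean, and divide by the prestimulus standard deviation. The correction stays if this ratio improves across listeners and the peak lies near auditory cortex. Ideally, choose on some trials and report on others. Also plot the lead-field norms, and doubt any peak where they are small.

Why test it? Experience across instruments is thin, and weak interference or a beamformer may erase the advantage. So may nearly parallel sensors viewing one lobe, which you check by comparing the target's retained signal, ‖Ml‖/‖l‖, with the share of baseline noise retained.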